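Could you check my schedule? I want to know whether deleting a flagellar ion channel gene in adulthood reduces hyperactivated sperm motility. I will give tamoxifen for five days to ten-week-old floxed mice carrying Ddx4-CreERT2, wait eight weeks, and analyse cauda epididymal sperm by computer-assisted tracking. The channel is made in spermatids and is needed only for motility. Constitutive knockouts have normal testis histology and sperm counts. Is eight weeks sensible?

The sperm you recover from the cauda began developing many weeks earlier. In mice, the journey from differentiating spermatogonium to released sperm takes about five weeks, and passage through the epididymis adds one to two more. A sample taken soon after tamoxifen contains sperm that built their flagella before deletion.

Waiting becomes a problem when the deleted gene keeps the target cells alive. Spermatocytes deprived of Hnrnpa2b1, for example, die by apoptosis, so adults are collected two days after dosing. By day 6, late pachytene cells have nearly disappeared and the remaining pachytene population is largely protein-positive.

Your constitutive knockout, however, has normal histology and sperm counts. Cells without this channel complete meiosis and become sperm, so waiting delivers the cells you want to the epididymis. Proceed as follows.

1. Give the same tamoxifen course to Cre-positive floxed males and Cre-negative floxed littermates, so that any drug effect is shared.

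2. Wait eight weeks from the final injection, allowing sperm derived from recombined cells to replace older ones.

3. Release cauda sperm into warm medium, using the same swim-out time for every animal, and record the count.

4. Set aside an aliquot containing both motile and immotile sperm. Check recombination by PCR and channel loss by staining, since inducible deletion can be incomplete.

5. Incubate the rest under capacitating conditions at 37 °C, and record total, progressive and hyperactivated motility at matched times, with fixed tracking settings and the operator blind to genotype.

6. Compare the groups with each mouse as one replicate, reporting its fraction of channel-negative sperm alongside its motility.

You have no need for a series of harvests in the first week, when caudal sperm would still carry the channel. Keep the eight-week collection.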